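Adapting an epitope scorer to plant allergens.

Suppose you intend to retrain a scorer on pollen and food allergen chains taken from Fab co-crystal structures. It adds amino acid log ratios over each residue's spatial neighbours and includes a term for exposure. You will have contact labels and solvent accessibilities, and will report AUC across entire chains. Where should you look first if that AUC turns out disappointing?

**Check:** See whether the script discards buried residues before counting amino acids. On antibody-bound antigen chains, this sensible-looking step reduces all-residue AUC. The penalty is slight at 1% relative accessibility, a few hundredths at 5%, and close to a tenth at 10%. Expect the same for allergens, and confirm it on withheld families. Retuning the exposure term alone leaves some of the deficit.

**Fix:** Recount within training folds separated by homology, putting all non-epitope residues into the background. Assign each amino acid log(epitope frequency / background frequency). Add these values over a Cα radius of roughly 22 Å, with weights declining from 1 to 0.2 and no smoothing along the sequence. Then subtract the neighbour count in the half-sphere on the side-chain side, refitting its radius and weight.

**If the problem persists:** Inspect the allergens individually. Some glycoproteins score below chance even with complete counts, so a poor result does not by itself indicate a filter. Report those cases separately and leave the buried residues in the table.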